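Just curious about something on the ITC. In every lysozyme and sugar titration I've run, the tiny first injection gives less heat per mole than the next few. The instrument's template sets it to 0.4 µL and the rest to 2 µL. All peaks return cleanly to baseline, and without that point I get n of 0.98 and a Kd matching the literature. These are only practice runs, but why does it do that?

That's normal, and it happens because the first injection delivers a little less sugar than the software assumes. The heat gets divided by the nominal amount, so the value per mole comes out low.

There are two usual reasons for the shortfall. One is backlash in the screw that drives the plunger. If its last movement was upwards during filling, the first bit of downward travel just takes up slack. The other is that the needle sits in the cell throughout equilibration, so some sugar escapes from the tip before you start. Losing just 0.1 µL costs a quarter of that injection.

Your template makes the first one tiny so that you can discard it while wasting very little of the titration. With clean baselines, an n of 0.98 and the expected Kd, your runs sound fine. Keep excluding that point from the fit, but leave the injection in the record, since the sugar it adds counts towards the running concentration.

If you fancy seeing which effect dominates, move the plunger down slightly after filling and wipe the tip before inserting it. That takes up the slack, so any remaining shortfall is mostly loss from the tip.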